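Dear student,

Cultured fly cells are used to produce mature Hedgehog, a signalling protein. Its maturation consumes cholesterol, which they cannot make, and ordinary medium may not keep up. Secretion then reads low, while a shortened version that needs no cholesterol is unaffected. The general point is that a reference can perform perfectly in conditions that handicap the thing compared with it. Now to your plan.

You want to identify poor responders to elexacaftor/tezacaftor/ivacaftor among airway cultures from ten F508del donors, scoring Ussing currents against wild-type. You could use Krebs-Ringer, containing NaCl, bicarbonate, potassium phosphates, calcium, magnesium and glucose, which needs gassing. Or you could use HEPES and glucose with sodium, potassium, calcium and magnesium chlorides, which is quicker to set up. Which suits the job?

The convenient recipe drops ingredients, and when only one side of a comparison needs an ingredient, its absence looks like a biological difference. Your rescued mutant is the full-length Hedgehog, wild-type is the indifferent short version, and phosphate stands where cholesterol did. You could label responsive donors as poor responders. Unlike cholesterol, though, phosphate has to be there during the recording, probably to help the channel open, and having it in the growth medium is no protection.

Phosphate-free baths reduce corrector-rescued F508del current without detectably lowering wild-type, so they understate your score. Take the Krebs-Ringer, with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides. Keep calcium and phosphate in separate stocks, and check for pH 7.4 at 37°C once mixed and gassed. The enhancement disappears without apical sodium, so make any chloride gradient with sodium gluconate and silence sodium channels with amiloride.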